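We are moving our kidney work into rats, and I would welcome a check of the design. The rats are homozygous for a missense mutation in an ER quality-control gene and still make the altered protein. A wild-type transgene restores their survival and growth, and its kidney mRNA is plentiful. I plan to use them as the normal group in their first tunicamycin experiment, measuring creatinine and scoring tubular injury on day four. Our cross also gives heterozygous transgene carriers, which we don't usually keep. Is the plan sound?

Keep those heterozygous carriers and make them your normal group. They have a wild-type allele at its own locus, and you are already breeding them, so the change costs little. Include wild-type rats as well if the gene may be haploinsufficient.

My concern comes from mice. Transgene-rescued eIF2α S51A homozygotes appear well, yet die with extensive liver cell death after a tunicamycin dose that most heterozygous carriers survive. They probably make too little wild-type protein, although the transgene might instead miss some cells or tissues. Neither the deaths nor their timing can be assumed for your rats, but normal growth does not rule out a similar weakness. Nor does plentiful mRNA, which can add very little protein. If the rescue falls short, you could lose your reference group or mistake excessive kidney injury for the normal response.

With the heterozygotes in place, work through the rest in this order.

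1. Enter rescued homozygotes as a separate group, regarded as possible partial loss-of-function mutants. Do not pool the genotypes.

2. If you still need them as controls, dose a few together with heterozygous carrier littermates, using a regimen suitable for rats. Record weight, clinical signs and creatinine for the full four days. Add ALT, since tunicamycin also injures the liver, and agree on humane endpoints beforehand.

3. If those measures match, compare blinded tubular injury scores. Similar general health does not establish similar kidneys.

4. If the homozygotes decline before day four, try an earlier collection for all groups first. If day four is essential, pilot a lower dose and see whether it helps.

5. Repeat the comparison whenever you alter the stressor, dose or duration.

Until the rescued rats have matched their littermates under your exact challenge, take the normal baseline from the heterozygous carriers.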